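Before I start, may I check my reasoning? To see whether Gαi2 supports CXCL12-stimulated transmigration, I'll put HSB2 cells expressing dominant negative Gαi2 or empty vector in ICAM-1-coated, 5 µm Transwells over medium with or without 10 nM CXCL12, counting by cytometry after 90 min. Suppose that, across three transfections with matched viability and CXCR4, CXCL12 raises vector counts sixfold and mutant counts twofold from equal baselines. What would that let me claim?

Let's follow one cell. We lift it from culture and drop it onto ICAM-1, where it settles and grips through LFA-1. Within minutes, CXCL12 diffuses up through the pores and engages CXCR4. The cell polarises and squeezes through. Will it still be responding when it counts? Some receptors internalise and the gradient softens, but over 90 minutes the lower reservoir should sustain the signal.

Our cell might simply crawl faster and find a pore by chance. That could contribute appreciably, but even if it explained everything, we would still have CXCL12-stimulated transmigration. We need equal chemokine on both sides only if we want to claim gradient sensing.

Might the mutant cell just be sick or short of receptors? It would need a large defect to lose most of its response, and matched viability, CXCR4 and baseline passage argue against that. It could, however, have its receptors tied up by the mutant and unavailable to related Gi proteins, which limits how firmly we name the isoform.

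So your reasoning holds. We can claim that dominant negative Gαi2 cuts CXCL12-stimulated transmigration across ICAM-1-coated filters by about 80%, from five baseline units of increase to one. That supports a role for Gαi2-type signalling, without establishing directionality or an exclusive requirement for Gαi2.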